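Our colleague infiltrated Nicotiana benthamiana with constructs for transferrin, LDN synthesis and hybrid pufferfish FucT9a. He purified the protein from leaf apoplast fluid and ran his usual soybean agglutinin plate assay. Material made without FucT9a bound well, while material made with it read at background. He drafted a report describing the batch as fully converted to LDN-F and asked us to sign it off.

The assay suggests that little accessible LDN remains, but it cannot identify what replaced it. Antennae with no GalNAc also read at background. This matters especially with hybrid FucT9a, which can produce a sizable fraction of fucosylated terminal GlcNAc and only modest LDN-F. We would remove the claim of full conversion.

He should blot both preparations with anti-LDN-F, treating weak staining as a warning. Proportions require spectra of PNGase A-released glycans, taken before and after a combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. With anthranilic acid labeling in negative mode, and a core carrying xylose and fucose, resistant single LDN-F appears near m/z 1860 and fucosylated GlcNAc near 1657. Once the control has digested completely, he can express each as a fraction of all post-digestion glycan intensity. The report should list both and note that the side product might bind fucose-recognizing receptors.

For a batch dominated by LDN-F, we recommend Schistosoma mansoni FucTD or FucTE. Their advantage rests on semiquantitative evidence from a single carrier, so he should verify it on transferrin.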